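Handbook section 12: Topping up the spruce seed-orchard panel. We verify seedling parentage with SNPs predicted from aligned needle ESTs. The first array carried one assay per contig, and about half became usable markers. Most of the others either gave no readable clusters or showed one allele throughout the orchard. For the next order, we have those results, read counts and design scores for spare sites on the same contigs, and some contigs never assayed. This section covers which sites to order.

The contigs that gave no marker have two very different histories. Unreadable clusters probably reflect a local obstacle, such as an intron under an oligo. Clean, single-allele calls put the alignment in doubt, because the same misleading reads may support its spare sites. Design scores miss this.

1. Label contigs failed, monomorphic, polymorphic or untried, since history predicts yield. Set aside those with heterozygosity above about 0.9 as probable paralogues.
2. Order from failed and untried contigs first, on equal terms, because they yield about equally. Keep clear of failed oligo sites to escape the obstacle.
3. Leave monomorphic contigs until last, including favourite genes. This matters most, since each marker will cost about three assays instead of two.
4. Favour sites with at least three minor-allele reads, preferably from different trees. This untested precaution should reduce false predictions, although it favours common alleles.
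5. After genotyping, multiply each group's assay success by the polymorphic fraction of its working assays. The ranking rests on limited evidence, so revise it if spruce behaves differently.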